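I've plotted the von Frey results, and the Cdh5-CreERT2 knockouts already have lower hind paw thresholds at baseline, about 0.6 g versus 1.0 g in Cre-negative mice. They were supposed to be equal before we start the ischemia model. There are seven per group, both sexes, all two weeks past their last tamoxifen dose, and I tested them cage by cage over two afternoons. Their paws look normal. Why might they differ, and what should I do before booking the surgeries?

My first suspicion is a cage or session effect, especially if genotypes are housed separately. The values 0.6 and 1.0 g are adjacent filaments in a standard set, so a small bias could produce this gap.

1. Testing conditions or sex imbalance could explain it. Replot log thresholds by cage, afternoon and sex, and see whether knockouts are lower than their own cagemates. Then habituate for two days and retest blind on two more, with genotypes interleaved, sexes run separately and an hour to settle on the mesh.

2. The deletion may really cause hypersensitivity, even with normal-looking paws. If the gap persists, add Hargreaves testing, paw temperature and laser Doppler to see whether heat sensitivity or perfusion also differs. This driver also recombines in the perineurial cells that ensheath nerves, at least in back skin, so before calling a confirmed gap vascular, check whether paw perineurium expresses your gene and loses it.

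3. Tamoxifen or Cre activation could contribute. Confirm that controls are littermates given identical dosing, and retest four weeks after the last dose. Tamoxifen-treated Cre-positive mice without floxed alleles will separate Cre effects from gene loss.

Hold the booking for the week that blind retesting takes. If the gap disappears, go ahead using the average of the two new baselines. If it holds, treat it as a possible phenotype, include shams of both genotypes, and report absolute thresholds alongside change from baseline. Starting at 0.6 g leaves less room to fall, so include filaments down to 0.008 g and a second readout such as weight bearing.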